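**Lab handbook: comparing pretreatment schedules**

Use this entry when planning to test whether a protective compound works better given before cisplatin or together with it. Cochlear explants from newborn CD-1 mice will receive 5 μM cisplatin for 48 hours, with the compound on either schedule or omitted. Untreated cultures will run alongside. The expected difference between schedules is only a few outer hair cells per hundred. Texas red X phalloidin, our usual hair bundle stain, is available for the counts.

1. **Score only cells that have a bundle and an attached body.** This exposure leaves a little under 10% of outer hair cells in these explants with a bundle and no detectable body. Phalloidin alone counts them as intact, an error big enough to reverse a close comparison if the schedules differ in it.
2. **Fix, permeabilize and label both structures.** Use 1:200 Texas red X phalloidin for bundles. Use 1:1000 rabbit anti-myosin VIIa and then 1:500 Alexa Fluor 488 anti-rabbit for bodies.
3. **Focus down beneath every bundle.** A surface view cannot show whether a body is attached.
4. **Count a fixed length at matched cochlear positions.** Damage varies along the cochlea.
5. **Apply the rule to all groups, including untreated cultures.** Changing rules creates differences of its own, and a flat deduction assumes that every group has the same share of remnants.
6. **Report cells with both bundle and body.** This measure has not been shown to track true survival better, but it does exclude the remnants. Choose the schedule on that count.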